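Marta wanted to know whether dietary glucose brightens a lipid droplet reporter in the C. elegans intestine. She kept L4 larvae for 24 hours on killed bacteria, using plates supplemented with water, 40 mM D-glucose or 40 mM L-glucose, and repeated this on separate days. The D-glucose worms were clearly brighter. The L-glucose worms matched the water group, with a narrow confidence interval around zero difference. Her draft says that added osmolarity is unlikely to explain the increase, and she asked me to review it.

Marta's reading is sound. The time to distrust an L-glucose control is when it moves the signal. Although it is not metabolized, it is as chemically reactive as D-glucose and can reproduce a glucose response. A change shared by both sugars could therefore come from osmolarity or from glucose itself, and equimolar sorbitol is needed to tell which.

Here, L-glucose matched water. Those worms received the same added concentration of solute as the D-glucose worms, and their reporter stayed at baseline. There is no shared response to explain, so she can finish the usual analysis with the data she has.

1. She should calculate mean background-corrected fluorescence for each plate and account for the day of the experiment, since worms on one plate are not independent replicates.
2. She should report D-glucose minus water, with its confidence interval, as the total response.
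3. She should report L-glucose minus water in the same way. The narrow interval matters because it excludes a shift anywhere near the size of the total response, which a merely nonsignificant result would not do.
4. She should report D-glucose minus L-glucose, also with an interval. This is the direct comparison at matched osmolarity, and her claim rests on it.
5. She should plot all three groups together so that readers can see the control sitting at baseline.

Her use of killed bacteria already addresses the concern that the food organism metabolized the sugar. The pattern suggests that the response requires glucose metabolism or stereospecific recognition, though it cannot choose between them. It also shows L-glucose to be inactive only for this reporter under these conditions.

I told her that the sentence can stay as written and that it needs no further plates.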